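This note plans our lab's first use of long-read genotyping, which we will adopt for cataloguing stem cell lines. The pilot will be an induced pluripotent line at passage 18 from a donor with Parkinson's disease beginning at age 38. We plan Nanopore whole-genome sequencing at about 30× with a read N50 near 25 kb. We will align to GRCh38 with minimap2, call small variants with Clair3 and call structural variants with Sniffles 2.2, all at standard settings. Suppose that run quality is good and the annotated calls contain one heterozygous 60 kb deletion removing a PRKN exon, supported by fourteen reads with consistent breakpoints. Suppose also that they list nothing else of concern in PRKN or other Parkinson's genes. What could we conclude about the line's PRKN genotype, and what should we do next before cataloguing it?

The deletion itself looks secure. Fourteen reads at about 30× is close to half, and consistent breakpoints argue against a mapping artefact or a minor subclone. It could have arisen during reprogramming or culture, since PRKN lies in a fragile site, but that would change its origin rather than its presence in the line.

The tempting conclusion is that we have a simple carrier. But PRKN disease is recessive, and onset at 38 with one damaged copy makes a second hit a serious possibility. The donor could be an incidental carrier, so we need to ask how much an otherwise empty list tells us.

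Good 30× data should reveal most small coding variants, and our reads should span most modest insertions. Large rearrangements are less certain. PRKN covers about 1.4 Mb, and a duplication or inversion much longer than our reads must be inferred from split alignments, then survive the caller's filters and annotation. An inversion could break the gene without changing exon dosage, with one end far outside it. A duplication overlapping the deletion could confuse depth-based filtering. We haven't measured our pipeline's sensitivity to either, and finding one deletion doesn't establish it.

Repeating the sequencing would keep any such blind spot, and an exon dosage assay would miss a balanced inversion. The evidence, however, should already be in our alignments.

So before cataloguing, we should phase the reads and inspect the whole gene and its flanks directly, looking for depth steps and clusters of split or clipped reads, and following their other ends wherever they map. We should confirm any candidate by junction PCR and establish whether it lies on the other copy.

For now, we can record “one heterozygous PRKN exon deletion, second allele unresolved”. We can be confident of the deletion, but whether a second hit will appear is open. If inspection is clean, the entry becomes “no second variant detected”.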